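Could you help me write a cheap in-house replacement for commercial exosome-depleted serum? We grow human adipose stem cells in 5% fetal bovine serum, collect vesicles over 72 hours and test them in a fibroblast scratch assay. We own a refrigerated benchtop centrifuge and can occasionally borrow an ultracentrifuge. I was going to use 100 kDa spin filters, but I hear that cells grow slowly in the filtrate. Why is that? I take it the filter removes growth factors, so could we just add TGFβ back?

Adipose stem cells do grow poorly in 5% ultrafiltered serum, and they yield fewer particles. The membrane retains almost 90% of the serum protein along with the vesicles. Your explanation is plausible, as TGFβ activity falls by about half, but the cells may instead be missing attachment factors or other large components. Adding back one factor would therefore be a gamble. Doubling the serum is unreliable too: adipose cells can manage at 10%, but umbilical cord stem cells still lag.

I would base the protocol on polyethylene glycol (PEG). It clears around 95% of serum particles, much as the filter does, but leaves roughly four times as much protein and maintains adipose stem cell growth.

1. Mix 25 mL of 50% w/v PEG 6000 into 100 mL of serum, for 10% PEG.
2. Leave it overnight at 4°C.
3. Spin at 1,500 × g for 30 minutes and discard the pellet.
4. Sterile-filter the supernatant and add it to medium at 5%. That amounts to 4% original serum and at most 0.5% PEG, so allow for the dilution when comparing sera.
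5. With every serum lot, grow cells for your 72 hours in untreated, commercial and PEG-treated serum at your working concentration. Count them, because slowly growing cells can be fully viable.
6. Measure particles in each conditioned medium and in the same medium incubated without cells.
7. Give the scratch assay a PEG-only control. Leftover polymer might influence how vesicles form, what they carry or how they are taken up.

If growth drops or PEG alone alters scratch closure, dilute the serum to 25% and borrow the ultracentrifuge for 18 hours at 120,000 × g. That preserves growth, with about four times the particle background of PEG treatment. If both checks pass, make the PEG recipe your standard and stop ordering the commercial serum.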